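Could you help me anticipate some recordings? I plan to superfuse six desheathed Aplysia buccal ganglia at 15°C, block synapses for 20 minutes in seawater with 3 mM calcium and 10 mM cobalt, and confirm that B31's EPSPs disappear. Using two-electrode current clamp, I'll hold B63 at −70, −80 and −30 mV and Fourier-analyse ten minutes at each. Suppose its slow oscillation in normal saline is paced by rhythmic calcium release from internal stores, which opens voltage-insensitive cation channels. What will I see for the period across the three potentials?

Let's draw the clock inside the cell: stores release calcium, calcium opens cation channels, and their current moves the voltage. Shifting the holding potential is a test built for pacemakers whose timing depends on voltage-gated channels. Here, voltage sits downstream of the clock, so we mainly change the driving force on its output.

We should check the synaptic block, though, because it assumes that the rhythm can manage with little calcium entry. Cobalt reduces entry, and stores eventually need topping up. To lose the rhythm, we would need substantial depletion within roughly an hour, counting the block and three recordings. But released calcium is largely pumped back into the stores, these are large, cool neurons, and 3 mM calcium remains outside. Silencing transmission, which depends steeply on calcium influx, doesn't require stopping all entry. Some rundown is possible, but persistence is likelier, and returning to −70 mV at the end would reveal any drift.

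Could depolarising to −30 mV admit enough calcium to speed the clock? In normal saline it might, but cobalt suppresses that very route. We may get sodium spikes, so we should filter those out and read the slow fundamental peak.

We should therefore see essentially the same period at −70, −80 and −30 mV, within the Fourier resolution of 1/600 s, or about 0.0017 Hz. Amplitude should change instead, probably being slightly larger at −80 mV and smaller at −30 mV, where we are closer to the cation reversal potential and the membrane is leakier.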